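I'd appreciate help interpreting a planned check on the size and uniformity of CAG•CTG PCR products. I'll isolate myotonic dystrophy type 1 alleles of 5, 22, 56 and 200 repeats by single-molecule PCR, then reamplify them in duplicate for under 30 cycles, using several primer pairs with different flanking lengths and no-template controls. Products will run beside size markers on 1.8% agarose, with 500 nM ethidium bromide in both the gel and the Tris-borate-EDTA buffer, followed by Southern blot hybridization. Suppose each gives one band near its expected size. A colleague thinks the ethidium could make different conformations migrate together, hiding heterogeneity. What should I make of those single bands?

A band's position reflects shape and stiffness as well as length, and repeat PCR gives shape a chance to vary. In late cycles, accumulated strands reanneal without being copied, and CAG and CTG tracts can pair out of register, leaving hairpin loop-outs. This is negligible at 5 repeats but plausible at 56 and 200. Staying under 30 cycles doesn't prevent it, because reamplification can plateau early.

Could 500 nM ethidium hide these forms? That is about 0.2 µg/mL, enough for substantial intercalation, and the buffer keeps replenishing it. Binding lengthens and unwinds DNA, reduces its charge and can alter looped junctions. It needn't remove the structures, only shrink their modest mobility differences on agarose to less than a band's width. Your colleague's concern is therefore realistic. Every primer pair experiences the same dye, and blotting cannot separate molecules that ran together.

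Length variation can hide too. At 200 repeats, stutter of a few triplets changes size by only a percent or two, which this gel will barely resolve.

I would read the single bands as showing a predominant product of roughly the expected length, without establishing uniform conformation or exact repeat number. The longer products probably contain some comigrating slipped forms. Run the same samples on agarose with no ethidium in gel or buffer, then blot, and also try dye-free native polyacrylamide. Extra bands that appear there but collapse to one size on a denaturing gel would indicate conformers, while those that persist would indicate length differences.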